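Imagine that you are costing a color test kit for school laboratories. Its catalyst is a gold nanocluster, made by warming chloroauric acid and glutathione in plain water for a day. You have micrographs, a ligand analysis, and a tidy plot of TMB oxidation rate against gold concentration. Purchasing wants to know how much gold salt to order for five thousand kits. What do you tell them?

Tell them to wait for one more batch. Your plot describes clusters born at about pH 2, and ordering from it could waste most of your gold. Add sodium hydroxide to pH 10 before heating, and you can expect something like thirty times the activity, although size and ligand content barely change. Remember that only the growth is alkaline, while the color still develops near pH 3. That factor is not firmly established, so measure both batches' initial rates at equal gold and subtract the blank. Then place your order from the dose the actual kit needs.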